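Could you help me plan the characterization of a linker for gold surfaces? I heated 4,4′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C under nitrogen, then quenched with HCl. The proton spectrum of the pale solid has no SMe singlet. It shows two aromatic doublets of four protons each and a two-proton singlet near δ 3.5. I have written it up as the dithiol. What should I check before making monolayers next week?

Your dithiol assignment is the right reading. These conditions can expel one sulfur and give a dibenzothiophene when the methylthio groups occupy the 2 and 2′ positions of a biaryl, where one sulfur can bridge the rings. Yours are at 4 and 4′, at opposite ends of the molecule, so that closure is unavailable and ordinary thiol characterization will do.

First, shake the NMR sample with D₂O and check that the singlet near δ 3.5 fades, as an SH signal should. Next, look for the weak S–H stretch near 2550 cm⁻¹ in the infrared spectrum. Record the usual accurate mass for your experimental section. Replacing two methyl groups with hydrogens subtracts 28.031 from 246.054, so expect a neutral mass of about 218.02.

Your main practical concern is air, which can join the molecules into poorly soluble disulfide oligomers. Store the solid cold under nitrogen, and dissolve it in degassed solvent just before use. If it dissolves cleanly and the SH integral is still two protons, go ahead with the monolayers.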